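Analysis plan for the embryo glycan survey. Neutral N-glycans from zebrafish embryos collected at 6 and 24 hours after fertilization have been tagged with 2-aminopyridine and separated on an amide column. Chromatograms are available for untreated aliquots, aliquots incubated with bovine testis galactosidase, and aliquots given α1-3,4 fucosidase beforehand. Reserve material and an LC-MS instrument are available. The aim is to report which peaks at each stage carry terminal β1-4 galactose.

The primary rule is that an immobile peak does not count as negative, however well ordinary enzyme controls perform. A β1-4 galactose sitting on the galactose of Lewis x withstands bovine galactosidase and prevents defucosylation, so fully capped glycans would escape both digests.

Compositions will be fitted using [M+H]+ = 162.053 × Hex + 203.079 × HexNAc + 146.058 × dHex + 97.076. Any hexose left after allowing three for the core and one per antenna marks a possible cap, though mannose or branching may explain it.

Sequential losses of 146 and 162 Da with fucosidase and galactosidase will indicate uncapped antennae. Unmoved peaks and partial products will undergo MS/MS for Hex2HexNAc1dHex1 fragments. Linkage will come from a β1-4-specific enzyme verified on authentic Galβ1-4Gal and run against inactive enzyme, or from methylation analysis and NMR.

"Present" requires linkage evidence. "Absent" requires exclusion by composition, structure, or digests validated on both capped and fucosylated antennae. Everything else is "resistant, unresolved." No false-negative rate is established, so no numerical correction will be applied.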